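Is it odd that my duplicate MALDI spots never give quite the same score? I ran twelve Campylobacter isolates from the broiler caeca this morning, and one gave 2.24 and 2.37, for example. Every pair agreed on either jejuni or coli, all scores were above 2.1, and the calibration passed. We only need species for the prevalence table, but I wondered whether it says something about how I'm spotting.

No, that is normal, and nothing here suggests a problem with your spotting. A gap like 2.24 versus 2.37 is ordinary variation between spots. Each has a slightly different amount of material, the matrix crystallizes differently, and the laser samples different positions, so the spectra never match the library identically.

Your calibration passed, every pair agreed, and all scores cleared the usual Bruker threshold of 2.0 for a confident species identification. MALDI separates C. jejuni from C. coli well, so all twelve can go into the prevalence table without repeats. Count each isolate once, keep both scores in your records, and state your acceptance rule in the methods, such as both spots agreeing at 2.0 or above.

On future runs, I would only repeat an isolate in these situations:

- If scores fall below 2.0 or there are no peaks, respot a thin smear of fresh growth, adding 1 µL of 70% formic acid and letting it dry before the matrix.
- If the spots confidently name different species, subculture single colonies and retest, because broiler caeca can carry both.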